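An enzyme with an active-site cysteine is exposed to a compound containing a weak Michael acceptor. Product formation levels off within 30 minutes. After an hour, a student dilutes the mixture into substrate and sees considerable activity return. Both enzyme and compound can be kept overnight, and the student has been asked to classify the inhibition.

Compare recovery after about 12 hours of preincubation with recovery after 1 hour before assigning any mechanism.

**1. Why is the existing measurement insufficient?**

A flat progress curve shows that the enzyme is inhibited, whether or not it can still release the compound. A weak acceptor may need hours to make that inhibition permanent. Early dilution frees enzyme that would eventually have been inactivated.

**2. How should the comparison be made?**

At each time, dilute 100-fold into substrate at roughly five times Km. Calculate R = vₛ/v(control), where vₛ is the final rate and the control has spent equally long in vehicle. Fresh enzyme would exaggerate the compound's effect. Treat known reversible and irreversible inhibitors identically.

**3. What can the student conclude?**

Substantial, stable R indicates reversibility over the period tested. R falling towards zero suggests slow inactivation, although low recovery alone is not proof. The student should inspect traces for upward curvature and seek a persistent adduct by native mass spectrometry. If R is still falling, the slope of ln R against preincubation time estimates the further wait, assuming first-order loss.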